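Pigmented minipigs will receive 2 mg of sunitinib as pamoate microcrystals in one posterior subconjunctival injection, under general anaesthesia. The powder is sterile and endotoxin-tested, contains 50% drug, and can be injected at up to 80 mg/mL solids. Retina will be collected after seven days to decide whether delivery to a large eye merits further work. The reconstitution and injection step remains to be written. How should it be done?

Inflammation from contaminated particles would be most readers' first concern, and the sterility and endotoxin testing address it.

The unwritten step will set the area over which a slow-dissolving dose comes to rest. More area looks helpful, but when the same space is lined by both an absorbing barrier and vessels that carry material away, expanding it may chiefly speed the loss.

A pig's conjunctiva has room for a large bleb, and it will be tempting to use that room to cover more sclera. Doing so probably increases removal through blood and lymph, and may invite reflux. Retinal levels are already low in large eyes, on the order of 10 ng/g at this dose, so an avoidable loss could end the project.

In rats and rabbits, concentrating a fixed dose of these crystals into a small injection can raise retinal levels several times over. The evidence is limited, and the same benefit in minipigs is an expectation to be tested.

1. Calculate the minimum volume as dose divided by the product of loading fraction and maximum solids concentration. Here, 2 mg ÷ (0.5 × 80 mg/mL) gives 50 µL.
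2. Resuspend just before loading, and confirm by assay that the needle reproducibly delivers 2 mg.
3. Inject the 50 µL as one compact posterior deposit, recording any backflow.
4. To test the volume effect, give a comparison group identical drug and excipient masses in 1 mL, with an assay sensitive enough for twentyfold lower levels. Retain 50 µL unless that group does better.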